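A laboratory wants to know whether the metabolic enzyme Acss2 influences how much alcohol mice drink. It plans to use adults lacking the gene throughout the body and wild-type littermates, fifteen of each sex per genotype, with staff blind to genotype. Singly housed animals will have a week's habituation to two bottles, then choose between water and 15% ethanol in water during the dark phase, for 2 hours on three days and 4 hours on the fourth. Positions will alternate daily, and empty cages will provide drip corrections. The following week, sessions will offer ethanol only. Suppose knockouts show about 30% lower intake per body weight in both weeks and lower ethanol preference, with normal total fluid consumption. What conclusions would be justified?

What strikes me first is that the measures agree. Knockouts drink less ethanol both with and without water available, and their preference falls while total fluid consumption stays normal. That argues against reduced thirst or difficulty using the bottles. Alternating positions and correcting for drips deal with the obvious measurement artifacts, and a difference in body weight alone wouldn't explain lower preference.

I do wonder about taste. Ethanol has sweet and bitter qualities for mice, and disrupting sweet perception can lower consumption. The ethanol-only week wouldn't exclude that, since a mouse can simply drink less of something unpalatable for a few hours. But explaining a 30% fall this way would need an appreciable sensory change, and Acss2 converts acetate to acetyl-CoA, with no established role in taste transduction. Its connection to the acetate produced from ethanol is much more direct. I consider taste an unlikely explanation, and even if it contributed, the gene would still be influencing how much the mice drink. Saccharin and quinine preference tests would be useful when pursuing the mechanism.

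I also have to remember that the gene is missing everywhere and throughout development. The effect could arise through acetyl-CoA supply and histone acetylation in the brain, through peripheral acetate handling, or through developmental adaptation. That limits where I can place the effect, but doesn't weaken the comparison with littermates.

I would conclude that Acss2 contributes to voluntary alcohol consumption, and that its loss lowers intake by about 30% and reduces preference in this limited-access, binge-like model with 15% ethanol, without reducing drinking generally. That answers the laboratory's question. Claims specifically about brain reward, dependence or the benefit of inhibiting the enzyme in adults would need further work, such as blood ethanol measurements and deletion restricted to the adult brain.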